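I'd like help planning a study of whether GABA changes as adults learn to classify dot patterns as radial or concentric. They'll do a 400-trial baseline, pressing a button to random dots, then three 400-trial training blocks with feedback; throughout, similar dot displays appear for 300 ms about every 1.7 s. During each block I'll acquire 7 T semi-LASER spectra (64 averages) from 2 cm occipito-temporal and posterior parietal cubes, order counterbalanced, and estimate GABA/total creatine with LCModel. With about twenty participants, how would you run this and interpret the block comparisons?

Imagine that you found a convincing GABA change which later proved misleading, despite acceptable fits. One candidate would be blood oxygenation, because activation narrows spectral lines and can bias a small, overlapped signal. At 7 T, that narrowing is roughly half a hertz on lines of 10–15 Hz even between rest and strong stimulation, with biases typically around a percent or a few. Your baseline already has similar dots, timing and button presses, so the difference between blocks should be a fraction of that. It is unlikely to manufacture a change of around 10%.

Another candidate is gradual loss of signal or shim quality through movement. This would need to be consistent across participants and large enough to shift the fits, so it should show in linewidth, signal-to-noise and water signal. It is more likely to add scatter than to create an effect.

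What spectral checks cannot see is that training always follows baseline and adds decisions and feedback. Stimulus matching removes the largest sensory difference, but time and engagement remain, which limits how specifically you can attribute a change to learning.

I would run the design essentially as planned. Each block lasts about 11.3 minutes, and two 64-average acquisitions at a repetition time of around 5 seconds take 10.7, so prepare both shims beforehand. Keep voxel order fixed within each person and counterbalanced between people. Save individual transients for frequency and phase correction, collect water references, and include a macromolecule baseline. Model block by region, then confirm that the result survives linewidth matching and water referencing. Twenty participants could roughly resolve a 10% change if individual differences between blocks have a standard deviation near 15%. Read a consistent difference as a real change in tissue GABA during training, with a null leaving smaller changes open. To claim that learning itself is responsible, add an equally long session with an unlearnable classification task.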